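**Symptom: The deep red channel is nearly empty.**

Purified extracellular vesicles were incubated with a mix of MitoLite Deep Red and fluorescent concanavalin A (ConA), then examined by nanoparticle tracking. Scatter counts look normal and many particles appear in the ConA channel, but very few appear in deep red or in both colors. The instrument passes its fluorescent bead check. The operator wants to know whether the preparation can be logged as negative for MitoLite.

**Cause:** Two labels can interfere on vesicles even when they recognize different things. ConA present from the start of staining can suppress nearly all MitoLite counts, so this reading cannot establish a negative. Blocked access and quenching are possible explanations, but neither is proven.

**Check:** Stain fresh aliquots with each dye separately, keeping volume, dye concentration and exposure time matched. If deep red particles appear with MitoLite alone, the mixture was hiding them.

**Remedy:**

1. Combine 10 µL of vesicles (about 1 × 10¹⁰ particles/mL) with 1 µL of titrated MitoLite.
2. Keep the tube dark at room temperature, provisionally for an hour.
3. Without washing, introduce 1 µL of titrated ConA and allow another hour.
4. Bring to 1 mL with PBS and measure again.

**Verification:** Express each color's concentration as a fraction of the scatter concentration, then divide by the corresponding single-stain fraction. A value near 1 means detection is preserved. If either value drops further than replicates vary, extend step 2 or lower the ConA dose.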